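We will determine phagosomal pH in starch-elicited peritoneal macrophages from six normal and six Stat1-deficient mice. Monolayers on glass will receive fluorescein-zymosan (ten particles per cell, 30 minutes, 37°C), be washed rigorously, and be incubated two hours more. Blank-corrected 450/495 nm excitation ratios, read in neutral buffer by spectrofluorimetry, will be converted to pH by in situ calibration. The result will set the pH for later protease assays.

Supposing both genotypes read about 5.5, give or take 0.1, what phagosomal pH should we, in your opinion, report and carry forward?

A spectrofluorimeter sums light from all particles, so any left on cell surfaces or glass would report the neutral buffer and raise the apparent pH in both genotypes. With a pK near 6.4, fluorescein is roughly 90% in its bright form at pH 7.4, 11% at 5.5 and 4% at 5.0. On that rough model, an external fraction of 1 to 2% adds less than 0.1 unit, while making a true 5.0 read as 5.5 requires about 8 to 9%.

The timing argues against so large a fraction. Elicited macrophages engulf bound zymosan within roughly 5 to 15 minutes, and ten particles per cell is within their capacity. Rigorous washing removes the loose supply, and the two-hour chase then allows about ten engulfment times for what remains attached to cells or within their reach. A residue of a percent or two is more plausible than one particle in twelve, making the likely bias comparable to the stated uncertainty.

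Acidification takes roughly 15 to 30 minutes, so it too should have levelled off before the reading. The probe's response flattens at low pH, but 5.5 is within about one unit of its pK and remains measurable with in situ standards on either side.

The value to report and carry forward is therefore pH 5.5 ± 0.1 for both genotypes, described as the mean for zymosan phagosomes after a two-hour chase, with no downward correction. Briefly lowering the bath pH on a spare monolayer without ionophores would cheaply confirm the small external contribution, since exposed dye responds within seconds. The protease assays can be buffered at pH 5.5.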